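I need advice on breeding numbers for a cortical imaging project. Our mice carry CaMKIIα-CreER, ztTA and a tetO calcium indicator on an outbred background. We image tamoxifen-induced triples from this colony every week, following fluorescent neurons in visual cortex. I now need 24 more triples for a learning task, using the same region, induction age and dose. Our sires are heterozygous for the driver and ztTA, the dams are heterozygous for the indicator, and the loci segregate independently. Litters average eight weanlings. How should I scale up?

Calculate the yield of triples from your present matings, and expand those same lines to meet it. Each pup has a one-in-two chance of inheriting each allele, so one in eight will carry all three. Obtaining 24 therefore takes 24 × 8 = 192 weanlings on average, or about 24 litters.

Converter choice becomes a concern when output is being predicted from a different cross. For example, ztTA can be silent with neuronal CreER and tetO-APP despite working with reporters. Your weekly imaging already shows that this exact driver, converter and responder express in the right cells under your regimen. You have no reason to replace ztTA or run another expression pilot.

1. Adjust the target for your normal losses. Divide 24 by the fraction of mice that usually complete surgery and training. If that fraction is 0.8, you need 30 triples, which means about 240 weanlings or 30 litters.
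2. Spread the litters to match your surgical capacity. Ten dams producing three litters each would meet that example, although chance variation may require an extra round.
3. Draw breeders from the current colony and maintain its outbred background, which ztTA reportedly needs for survival.
4. Genotype all three loci at weaning. Keep a running count and stop the matings once enough triples are on the way.
5. Give tamoxifen at your established age and dose, with the usual welfare monitoring and the same interval before imaging.
6. Randomize animals to task conditions, balancing sex and litter as far as possible.
7. Apply your existing criteria for window clarity and signal quality at the first session, and record exclusions before looking at learning performance.

You can set up the first matings as soon as cage space is available.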